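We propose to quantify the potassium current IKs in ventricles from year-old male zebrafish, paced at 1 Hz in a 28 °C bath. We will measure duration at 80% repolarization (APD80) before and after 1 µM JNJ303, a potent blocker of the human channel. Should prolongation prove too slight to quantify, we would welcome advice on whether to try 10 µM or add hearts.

My concern is that the fallback escalates a drug until something happens, and then names the result after its intended target. Whatever else responds will be included in the estimate. Botanists face a similar ambiguity when repeated iodide doses, given to remove peroxide, also raise the superoxide signal by an unknown route, so that either could explain a petal's altered cells.

Here the higher dose will appear to succeed, adding about 16% to APD80, and you would overstate IKs. JNJ303's IC50 on zebrafish Kv7.1/KCNE1 lies above 100 µM, over a thousand times the human value, so the prolongation is probably off-target. More hearts would only measure it more precisely.

Please substitute 100 µM chromanol 293B, with time-matched controls, since drift can approach its modest effect. Specify two criteria that JNJ303 does not detectably meet. Late repolarization, APD80 − APD25, must lengthen, and the drug must act more strongly after IKr block. For the latter, apply 10 µM E4031 for 30 minutes, confirm a steady baseline, and maintain it while adding chromanol.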